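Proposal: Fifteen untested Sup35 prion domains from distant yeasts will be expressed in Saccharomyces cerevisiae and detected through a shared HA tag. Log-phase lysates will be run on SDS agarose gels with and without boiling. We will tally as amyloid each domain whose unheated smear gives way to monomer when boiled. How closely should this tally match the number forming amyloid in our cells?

Review: Poor antibody recognition of divergent sequences would be the obvious concern, but the shared tag disposes of it. I am more troubled that one fixed signature decides every case. A signature learned from typical positives misses whichever real ones lack it. Fly geneticists who recognize mutants by an altered PCR band can overlook a line with no detectable protein, possibly caused by a tiny, distant lesion.

Here the signature comes from familiar prions, so expect any misses to fall among the most resistant amyloids, in numbers nobody can yet predict. Some dissolve only partly on boiling. Some migrate only after it, probably because they start out too large for the gel.

Read each pair together, and add to the tally any domain with a polymer smear in either lane. Require collapse only of your heat-sensitive control, after seven minutes of boiling, and support unusual positives with thioflavin T staining in cells.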